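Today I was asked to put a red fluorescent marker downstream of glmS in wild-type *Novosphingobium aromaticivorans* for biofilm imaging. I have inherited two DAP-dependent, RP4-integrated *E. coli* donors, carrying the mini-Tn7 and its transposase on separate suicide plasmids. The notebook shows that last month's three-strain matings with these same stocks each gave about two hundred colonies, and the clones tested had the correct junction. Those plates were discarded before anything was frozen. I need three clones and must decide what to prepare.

Colonies arise in this experiment when one recipient receives both plasmids and makes enough transposase to insert the cargo before the plasmids are lost. Every stage can limit the yield.

I know that this sometimes fails outright. Wild-type *Rhodobacter sphaeroides* can give no integrants despite RP4 in both donors, and *Novosphingobium* yields can be erratic. When recovery is too low, an extra conjugal helper is worthwhile, and *Rhodobacter* also benefits from expressing tnsABCD beforehand.

However, these exact stocks repeatedly gave about two hundred colonies, with correct insertions among those tested. Even a tenfold drop would leave me twenty, and I need three. I will repeat the ordinary triparental mating.

1. I will grow the recipient and both donors, giving the donors DAP and their plasmid antibiotics.
2. I will wash away the antibiotics so that they cannot harm the mating partners, then adjust each culture to OD600 3.
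3. I will follow the notebook's proportions and timing. Wherever it is silent, I will use 1 mL recipient, 200 µL transposase donor and 400 µL transposon donor, with four hours at 30°C.
4. I will pellet the mixture at 4,000 × g and spot it on antibiotic-free agar containing DAP for that incubation.
5. I will resuspend the spot in 1 mL and spread dilutions and the concentrated remainder on selective agar without DAP, where the donors cannot grow. An unmated recipient sample will reveal any spontaneous resistance.
6. I will count recipients on agar lacking both antibiotic and DAP. After correcting for dilution and volume, frequency equals resistant CFU divided by total recipient CFU.
7. I will restreak six colonies, confirm their glmS junctions by PCR, measure fluorescence and compare growth with the parent in our imaging medium.

Then I will freeze three verified clones before anyone clears the plates.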